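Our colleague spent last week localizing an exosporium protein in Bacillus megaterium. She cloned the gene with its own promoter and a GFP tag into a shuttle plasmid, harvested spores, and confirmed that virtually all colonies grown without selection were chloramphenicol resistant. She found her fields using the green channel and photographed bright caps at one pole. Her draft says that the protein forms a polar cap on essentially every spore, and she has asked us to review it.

The caps are useful qualitative evidence, but the claim about every spore is unsupported. Resistance above 99% is compatible with a substantial dark population when a fusion is plasmid borne. It says nothing about whether the mother cell produced the protein or whether the protein stayed on the spore. Searching in the green channel also favors labeled spores.

She should first return to the same batch, mark a few hundred spores in brightfield, and score their fluorescence against an untagged strain. The labeled fraction is p = positives / n, with standard error sqrt(p(1 − p)/n), where n is the number marked. Any dark fraction beyond the drug-sensitive fraction is unexplained by marker loss, although it need not reflect natural variation.

The most valuable change is to integrate one copy at a neutral locus and repeat the count on independent preparations. She should anticipate dimmer spores, with perhaps nine in ten or more labeled, though this expectation rests on a single species. She should then report cap frequency among labeled spores separately, since extra copies occasionally broaden a pattern.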